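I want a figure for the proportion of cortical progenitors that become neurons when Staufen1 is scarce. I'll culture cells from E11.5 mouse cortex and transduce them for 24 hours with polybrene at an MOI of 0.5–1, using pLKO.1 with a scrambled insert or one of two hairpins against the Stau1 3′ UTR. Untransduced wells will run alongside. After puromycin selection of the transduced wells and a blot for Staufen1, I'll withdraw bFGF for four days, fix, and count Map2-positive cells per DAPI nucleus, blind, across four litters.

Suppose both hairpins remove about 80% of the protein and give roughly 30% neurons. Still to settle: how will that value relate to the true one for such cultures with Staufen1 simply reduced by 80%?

A pLKO.1 hairpin is processed into a short guide RNA that directs cleavage of transcripts with a closely matching sequence. At an MOI of 0.5–1, most transduced cells carry one or two copies, and puromycin removes the rest, so the blot and the counts describe essentially the same population.

Could the hairpins also silence Staufen2 and so shift the neuron count? That would require a good match in the Stau2 transcript. The paralogues resemble each other mainly in the sequences encoding their RNA-binding domains, whereas these hairpins target the 3′ UTR, where the two have little in common. A chance partial match is possible for any one guide, but two different guides would both have to hit Stau2, and to a similar degree, to produce the same misleading figure. That is too unlikely to alter the interpretation.

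The measured value should therefore be close to the true one, with roughly 30% of cells being Map2-positive after four days without bFGF when Staufen1 is reduced by 80%. There is no reason to adjust it up or down for Staufen2. Comparing scrambled with untransduced wells will show any contribution from transduction and selection, and comparing the hairpins with scrambled gives the effect of the knockdown. Report each hairpin's mean with an interval based on the four litters, treating the litter as the replicate.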